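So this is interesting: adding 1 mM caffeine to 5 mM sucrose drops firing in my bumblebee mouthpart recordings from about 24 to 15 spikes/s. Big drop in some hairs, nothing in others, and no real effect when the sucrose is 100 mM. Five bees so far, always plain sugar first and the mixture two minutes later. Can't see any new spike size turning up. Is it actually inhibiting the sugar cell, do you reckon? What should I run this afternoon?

It could well be, since caffeine and other bitter compounds can suppress insect sugar cells, and strong sucrose can mask that. But the mixture always came second, so you can't yet separate inhibition from adaptation or run-down. The lack of a new spike size fits either, and doesn't exclude a second cell with similar spikes.

This afternoon I'd run these, in order of priority:

1. Test 5 mM sucrose, the mixture, then sucrose again on each hair, using contacts of about two seconds and five-minute rests. Reverse the pattern on half the hairs. Lower firing with caffeine in either order, with recovery afterwards, is good evidence of inhibition.
2. Give plain sucrose twice, two minutes apart, with your original contact time. If that also falls from about 24 to 15 spikes/s, order explains your result and you need longer rests.
3. Try 1 mM caffeine without sugar, alongside your electrolyte or water blank, to see whether it activates anything itself or reduces firing to the blank. Put these late, in case its effects linger.
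4. If the drop survives, try 0.1, 1 and 10 mM caffeine in 5 mM sucrose, with plain sucrose between doses. Graded, reversible suppression strengthens the case, whereas failure to recover suggests damage or run-down.

Make both solutions from the same sucrose stock and electrolyte, and expel a little from the pipette just before each contact. Evaporation at the tip can noticeably change the response to weak sugar. Count the same window each time, and check that caffeine isn't shrinking spikes below your detection level.

Note each hair's position and retest both affected and unaffected ones, because a real difference between hairs should repeat. If these are galeal A-type hairs, numbers 4 to 6 from the tip tend to fire more to water, with spikes that look like the sugar cell's, so at 5 mM you might be losing water spikes. If the big drops come from hairs with high blanks, repeat on hairs 1 to 3 rather than subtracting the blank, since solutes can change the water response.

Average within each bee for the statistics. If the effect holds, a full sucrose curve with and without caffeine is the next experiment, as 100 mM may simply be too near the plateau to show a shift.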